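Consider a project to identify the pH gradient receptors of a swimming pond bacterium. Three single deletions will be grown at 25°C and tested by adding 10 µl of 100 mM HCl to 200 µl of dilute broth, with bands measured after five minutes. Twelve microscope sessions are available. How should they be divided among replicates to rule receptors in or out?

Before allocating sessions, notice that each strain loses one component and is judged on a final outcome. If a bypass preserves that outcome, replication merely makes the wrong answer more precise. Animal cells lacking a Golgi sorting factor, for instance, can export protein at normal speed because it leaves through unsorted tubules instead.

A second receptor might be such a bypass here, wrongly ruling out the first. Receptors could also be wrongly ruled in: Helicobacter pylori mutants that form no band can still flee gradients, probably because a bolus acidifies the entire chamber. Both risks need checking in this pond species.

Spend two sessions establishing wild-type escape from a needle source, starting with 25–100 mM HCl at 0.4 picolitres per minute and confirming steady bulk pH. Use the rest to film the first 30 seconds for single, double and triple deletions, at least three movies each. Compare normalised swimmer counts by the strain-by-time interaction in a repeated-measures ANOVA.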